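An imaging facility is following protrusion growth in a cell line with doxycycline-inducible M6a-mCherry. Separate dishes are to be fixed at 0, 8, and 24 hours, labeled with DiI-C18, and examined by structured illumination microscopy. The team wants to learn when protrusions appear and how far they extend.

**1. Will the improved resolution ensure accurate lengths?**

No microscope can trace dye that is absent. DiI can fill M6a tubules incompletely, so the undercount may grow as tubules appear, flattening the time course.

**2. Which signal should define a protrusion?**

Use mCherry in dishes without DiI. Because uninduced cells have little tag, include a line carrying a non-tubulating, mCherry-tagged surface membrane protein at every time point. Alternatively, stain these red lines with NBD-C6-sphingomyelin, which labels tips better. Apply 5 µM in PBS to fixed cells for 1–3 hours at room temperature. Support for this dye is qualitative and limited to one protein, so trace each channel separately in expressing cells. Accept it only if dye-to-tag ratios for counts and matched lengths reach one within tracing error.

**3. What could both channels miss?**

Both miss whatever fixation destroys. Losses can approach half with other proteins and are unknown for M6a. Compare mCherry counts and lengths before and after fixing both lines, and run the time course live if either decreases.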